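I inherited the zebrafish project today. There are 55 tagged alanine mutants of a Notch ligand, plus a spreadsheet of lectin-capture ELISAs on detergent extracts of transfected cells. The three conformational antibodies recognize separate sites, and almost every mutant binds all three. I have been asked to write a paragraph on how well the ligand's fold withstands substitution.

So far, I only know that extracted, captured ligand binds antibodies. In membranes, many more mutants might look damaged. I need flow cytometry on fixed, permeabilized cells, especially for the apparent successes, since that is where missed defects would be.

I'll titrate both assays, compute 100 × (mutant − mock)/(wild type − mock), set aside expression below about 40%, and flag mutants with all three antibodies under 50%. Reproducible disagreements will get a surface-delivery check, because either format could mislead me. Until then, my paragraph will leave tolerance open.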